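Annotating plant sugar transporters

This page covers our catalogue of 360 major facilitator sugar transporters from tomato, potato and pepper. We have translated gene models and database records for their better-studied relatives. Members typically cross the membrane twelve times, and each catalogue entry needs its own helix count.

Try several predictors on well-characterized transporters first, and report curated or evidence-constrained consensus counts. General accuracy, profile use and a well-known fold are poor guides, because one awkward helix can be missed throughout a family.

1. Check curated records to see how many entries should have twelve helices, since searches collect strays.
2. Delete any transit or signal peptides so they cannot inflate counts. Signal peptide removal leaves a non-cytosolic start, which you should enforce.
3. Grade different algorithms within each large subfamily. Spend most effort here, because the winner on one collection can lose on another.
4. Import experimental topology from relatives above 40% identity and 80% of query length, with all helices aligned, to anchor the calls.
5. Give that evidence a weight near 20 and each predictor its per-protein accuracy (0 to 1). Feed each residue's normalized votes into a topology hidden Markov model to reconcile them.
6. Recheck uncertain calls and unexpected counts, which may be artifacts.

This advice rests on GPCRs, where findings already differ among labs. Confirm it on known transporters kept out of the consensus inputs.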